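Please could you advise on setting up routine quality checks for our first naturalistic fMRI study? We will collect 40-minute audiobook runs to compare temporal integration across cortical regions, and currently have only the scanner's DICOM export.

I'd convert the DICOMs to BIDS with dcm2bids or HeuDiConv, then run MRIQC and fMRIPrep within a day or two of every session, while faults can still be fixed. Pilot the full 40 minutes on two or three people first, including field maps, pulse and breathing recordings.

For each session, check volume count, TR, TE and audio synchronisation at both ends of the run. Inspect coverage, dropout, registration and the carpet plot, and use comprehension questions to catch sleepers. Set exclusion rules now: mean framewise displacement above 0.3 mm, or over 20% of volumes above 0.5 mm, is a reasonable start.

Because you're comparing regions, save a temporal signal-to-noise ratio (tSNR) map and regional power spectra for everyone. Thermal noise shortens apparent timescales, while drift and breathing can lengthen them, so in smoothed data, poor signal near the sinuses can mimic long integration. This doesn't hold in every dataset, so plot voxel timescale against tSNR in your pilots, especially in ventromedial prefrontal, orbitofrontal and inferior temporal cortex. If they're related, regress out tSNR and check that the remaining pattern replicates in a public dataset.

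Once you have several participants, correlate each person's auditory cortex time course with the average of the others. A weak or shifted peak quickly reveals sound or timing problems.

Ask your facility for its weekly phantom results, and request one 40-minute phantom scan with your sequence. Passing that through your timescale analysis shows how much slow structure the scanner alone produces.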